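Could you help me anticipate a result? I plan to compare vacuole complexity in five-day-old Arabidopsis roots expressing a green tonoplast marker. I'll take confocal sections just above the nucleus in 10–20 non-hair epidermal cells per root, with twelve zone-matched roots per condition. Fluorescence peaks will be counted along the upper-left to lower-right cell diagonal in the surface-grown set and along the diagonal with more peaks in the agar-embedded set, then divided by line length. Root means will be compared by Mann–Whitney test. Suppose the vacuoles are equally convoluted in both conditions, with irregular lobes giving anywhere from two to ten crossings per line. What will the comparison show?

I start by noticing that the two sets are measured by different rules. Surface-grown cells contribute one fixed diagonal, whereas embedded cells contribute the higher of two. The diagonals are about equally long, so dividing by length won't remove any advantage from that choice.

How large is the advantage? It would vanish if both diagonals always agreed, but irregular lobes make that unlikely. If I assume counts spread evenly from two to ten and independent diagonals, a fixed line averages six crossings and the higher of two averages about 7.5, an increase of roughly 25%. Diagonals in the same cell will be somewhat correlated, so perhaps 15–20% is more realistic.

Could ordinary scatter hide that? Individual counts have a standard deviation of roughly 2.6, which falls to about 0.7 for a mean of fifteen cells. A shift of one to 1.5 crossings is then about 1.5 to two standard deviations of the root means, which twelve roots per group would usually detect. Additional variation between roots would weaken this, but averaging does nothing to remove the bias itself.

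I therefore expect the embedded roots to show roughly 15–25% more peaks per unit length, probably with a significant Mann–Whitney result, even though the vacuoles are equally convoluted. I would apply one rule to both sets, preferably averaging both diagonals in every cell. The same images can be rescored that way, and the systematic difference should disappear.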